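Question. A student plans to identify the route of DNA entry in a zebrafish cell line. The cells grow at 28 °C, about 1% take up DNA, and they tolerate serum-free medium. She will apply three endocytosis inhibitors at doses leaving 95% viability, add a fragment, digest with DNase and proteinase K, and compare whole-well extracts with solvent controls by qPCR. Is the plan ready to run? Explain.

Model answer. DNA stuck to the outside of cells is the obvious concern, and the two digestions address it. The weakness is that one number represents two unlike populations. An effect confined to one part of a sample shrinks or vanishes when merged with parts that behave otherwise. In reaction-time tasks, for instance, averaging a whole block probably understates the disruption caused by a new sequence, because later responses come after people have begun adapting.

Here the effect belongs to the competent 1%, while the extract includes every cell. A viability of 95% leaves room for damaged cells to outnumber competent ones five to one. If they admit DNA, the reading will be too high, and she may reject the true pathway or invent a compensatory one. Some inhibitors raise the signal around 5- to 30-fold in mouse carcinoma cells despite both digestions, probably in this way. Whether hers will is unknown, because the drugs responsible change with cell type.

She therefore needs a dose pilot with fluorescent DNA and an impermeant dye. It should estimate the competent fraction f, the newly leaky fraction d, and the DNA per leaky cell relative to a competent cell, k. Leakage adds roughly kd/f to the treated-to-control ratio. To detect a halving, she must keep that well below 0.5. With k = 1, holding d to 0.1% would add only 0.1. Where no dose achieves this, she should change drugs or sort intact cells before extraction.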